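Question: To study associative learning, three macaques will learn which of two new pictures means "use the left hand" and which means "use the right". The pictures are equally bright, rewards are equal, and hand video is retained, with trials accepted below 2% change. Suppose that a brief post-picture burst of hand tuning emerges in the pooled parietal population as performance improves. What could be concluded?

Model answer: The comparison relies on an acceptance criterion to hold behaviour constant. Two sets of observations can both satisfy a criterion and still be distinguishable within its bounds, and anything sensitive to that remainder will inherit the difference.

As a monkey learns a picture's meaning, it may begin to stir the appropriate hand on seeing it. Movements that small can probably produce transient tuning through motor commands or sensory feedback, though the link is only correlational. The burst would then grow with performance even if parietal cortex had acquired no new response to the picture itself. Neural learning would be overstated, and a single animal could supply the whole pooled effect. So far, one can conclude only that activity comes to distinguish the instructions.

To go further, try to recover the instruction from residual motion in accepted trials. Measure each hand against a pre-picture reference, and apply cross-validated linear discriminant analysis across cue and delay, with shuffled labels for comparison. Do this separately for each monkey, early and late in learning. A burst that emerges in an animal whose motion stays uninformative would support a learned sensory or selection signal, although excluding isometric contraction needs electromyography. A burst confined to animals with informative motion must be described as possibly movement-related.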